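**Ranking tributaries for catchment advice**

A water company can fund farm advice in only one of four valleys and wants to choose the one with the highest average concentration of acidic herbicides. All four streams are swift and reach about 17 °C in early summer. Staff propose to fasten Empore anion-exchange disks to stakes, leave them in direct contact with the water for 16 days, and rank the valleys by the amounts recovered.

An uncovered disk has a short working life in swift water, where it may start losing cohesion after approximately seven days. A 16-day ranking could therefore depend on which disks remain fit to process. Direct exposure is appropriate for establishing which herbicides are present over one to four days. Because durability is known for few conditions, longer use requires a check with expendable disks on site.

Ranking calls for disks protected by 0.2 µm polyethersulfone membranes and calibrated in that form under representative conditions. For each compound, uptake from regularly renewed, spiked river water is fitted to M(t) = M∞(1 − exp(−kt)). The regression slope up to the half-time, ln(2)/k, divided by the mean water concentration, defines the sampling rate Rs.

Protection does not prevent equilibration, and half-times range from about six days to two months. The fastest compound therefore sets the replacement interval, which is lengthened only when later points preserve the slope. Replicate samplers are exchanged on matching dates, and valleys are ranked by duration-weighted means of M/(Rs × t).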